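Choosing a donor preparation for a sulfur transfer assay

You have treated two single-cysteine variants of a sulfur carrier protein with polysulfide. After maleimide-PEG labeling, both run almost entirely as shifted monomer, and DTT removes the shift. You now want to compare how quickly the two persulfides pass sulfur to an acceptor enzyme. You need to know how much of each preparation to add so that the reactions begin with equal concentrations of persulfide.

**Likely difficulty.** The shifted fraction cannot yet be converted into a donor concentration. Polysulfide can link subunits through sulfur bridges that come apart during labeling. A preparation made wholly of covalent dimer can then look just like one made of free persulfide, and your rate comparison could involve two different chemical species.

**Procedure.**

1. Set up both variants, the wild type and a cysteine-free control at 20 µM and pH 8. Make reduced (1 mM DTT), oxidized (5 mM CuCl₂) and polysulfide-treated (0.5 mM) samples, allowing 15 minutes at 30 °C.
2. Reserve a third of each without label. This is the aliquot your decision rests on. Treat the other two with 1–5 mM maleimide-PEG, then add excess DTT to one.
3. Load all three, unboiled, in neighboring lanes of a non-reducing SDS gel.
4. Measure dimer (D) and monomer (M) intensities in the reserved aliquot. The crosslinked fraction is f = D / (D + M).
5. Check intact masses with and without iodoacetamide. Sulfur adds 32 Da and alkylation adds 57 Da, giving 89 Da for a captured persulfide. Include the dimer range, because a MALDI monomer peak does not exclude crosslinking.

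**Decision.** Judge each variant independently. Total subunit concentration multiplied by (1 − f) gives an approximate ceiling on free persulfide, since some monomer may be unmodified.

If f is near zero, use the DTT-reversible fraction to estimate donor bearing a persulfide or longer chain. If dimer turns into PEGylated monomer, suspect a labile bridge and do not report that preparation's rate as a persulfide transfer rate. Dimer that persists until DTT is added is consistent with a disulfide, which is why a normal oxidized control offers no reassurance. Wild-type monomer that resists labeling may be bridged internally.

**Limits.** The bridge structure and its cleavage are inferred from sparse, qualitative evidence, and desalting has not been shown to prevent the effect. Check an unlabeled portion of the actual donor stock before measuring rates.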